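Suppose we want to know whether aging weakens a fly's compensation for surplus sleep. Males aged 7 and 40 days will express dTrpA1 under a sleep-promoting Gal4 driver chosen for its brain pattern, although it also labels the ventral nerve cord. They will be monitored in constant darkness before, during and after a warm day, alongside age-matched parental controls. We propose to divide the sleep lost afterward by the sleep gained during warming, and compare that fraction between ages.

Begin with what produces each number. A day's sleep reflects the fly's baseline, its response to temperature and time, and the consequences of activating every cell that expresses dTrpA1.

Record one day at 22°C, 24 hours at 29°C and another day at 22°C. For either of the last two days, remove the baseline by taking

d = sleep on that day − baseline sleep.

Remove the shared response to temperature and time by taking

E = mean d of experimental flies − mean d of age-matched parental controls.

Call the activation effect A and the recovery effect R. The proposed fraction is −R/A. Neither subtraction has separated brain from cord, because the parents lack driven dTrpA1 in both.

Reading that fraction as compensation assumes that A causes R. However, in at least one driver line, males in constant darkness retain marked sleep induction but lose the subsequent drop when tsh-Gal80 suppresses cord expression. Numerator and denominator can thus depend on different cells, and an age difference in their ratio need not concern homeostasis.

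We therefore need A and R measured again with those cells silenced for Gal4 activity.

1. At each age, run flies with and without tsh-Gal80 together, each with parental controls.
2. Verify cord suppression and spared brain expression at both ages, imaging GFP with fixed confocal settings.
3. Calculate A′ and R′ for the Gal80 flies as above.
4. Estimate A′ − A with its confidence interval. Continue only if induction is comparable, because less induced sleep could mean less true rebound.
5. Estimate R′ − R at each age. A positive value means the drop has shrunk, so Gal80-sensitive cells contribute. A value tightly around zero means cord expression is dispensable, which permits homeostasis without demonstrating it.

If the drop shrinks at either age, abandon the original fraction as a measure of compensation, and report the age comparisons of A′ and R′ separately.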